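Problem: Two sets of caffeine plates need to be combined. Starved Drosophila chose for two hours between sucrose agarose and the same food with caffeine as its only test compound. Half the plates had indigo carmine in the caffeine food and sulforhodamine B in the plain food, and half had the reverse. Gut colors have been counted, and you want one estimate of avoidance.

Average the two arrangements as usual. Swapping causes trouble with papaverine, which makes indigo carmine less visible over time, exaggerating avoidance and hiding feeders. Papaverine therefore always goes with sulforhodamine B. Your compound is caffeine, for which this effect has not been reported, so keep the swap to cancel dye preference.

For each plate where at least half the flies are colored, subtract plain-only feeders from caffeine-only feeders and divide by all colored flies, including purple ones. Average within each arrangement, then average those two means. A negative value indicates avoidance.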